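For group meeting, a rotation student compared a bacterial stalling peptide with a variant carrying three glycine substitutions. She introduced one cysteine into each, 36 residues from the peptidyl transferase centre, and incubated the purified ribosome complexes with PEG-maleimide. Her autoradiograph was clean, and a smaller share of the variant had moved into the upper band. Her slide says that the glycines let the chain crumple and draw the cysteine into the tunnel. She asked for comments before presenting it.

Find where each chain's labelling falls to half of its own exposed level before assigning a shape. Move the cysteine from position 45 inward to about 20 in five-residue steps, calculate shifted/total signal, and divide by that chain's outer plateau. Extend the series if either end has not flattened. The chain with more residues protected is the more compact.

Position 36 is probably outside both tunnels, where an extended chain can label less than a compact one. For now, the slide should claim only lower accessibility at that site.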